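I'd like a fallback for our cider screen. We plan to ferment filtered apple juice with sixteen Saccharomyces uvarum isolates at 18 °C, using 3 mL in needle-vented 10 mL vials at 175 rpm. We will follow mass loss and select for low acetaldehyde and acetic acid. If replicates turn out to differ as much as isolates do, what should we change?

I would start with the fact that you are imitating a deep, air-starved tank with a shallow, moving pool. Agitation evens out the contents of one vessel, but it also draws gas into them, and no two vents need admit quite the same amount. The smaller the pool, the more that can matter.

Both of your selection traits respond to oxygen. I suspect that they would read high and erratically, so you could throw away isolates that make perfectly clean cider.

My grounds come from S. cerevisiae in grape must. There, shaking these vials can worsen repeatability, probably by aeration, and an unshaken 5 mL fill does best. The effect on acetic acid changes direction: it tends to fall with 5 mL shaken, but climbs far above wine levels, along with acetaldehyde, with 3 mL shaken. Mean CO2 curves can still resemble those of larger shaken vessels. Labs disagree even for wine, and your species and juice need their own test.

Try 5 mL static beside both shaken fills, with four isolates and six replicates each. Compare within-isolate coefficients of variation separately for kinetics and metabolites, aiming for under about 3% on total CO2 loss. Confirm that the sugar is exhausted before comparing products, and adopt the most repeatable condition.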